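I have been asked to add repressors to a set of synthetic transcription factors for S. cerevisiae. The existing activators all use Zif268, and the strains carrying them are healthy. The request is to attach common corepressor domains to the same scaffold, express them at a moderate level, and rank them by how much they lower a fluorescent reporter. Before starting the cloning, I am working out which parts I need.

I need a different scaffold. Yeast can tolerate Zif268 in an activator yet barely grow when it carries Tup1 or the Sin3 C-terminus, and moderate expression is no protection. Its nine-base site probably directs silencing to essential genes, which would leave me no colonies to rank. I will fuse each corepressor after TetR and a nuclear localisation linker, and give the reporter four tet operators. TetR's 19-base operator should allow repression with normal growth. Since this rests on limited observations, I will compare colony sizes against empty vector before measuring anything.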